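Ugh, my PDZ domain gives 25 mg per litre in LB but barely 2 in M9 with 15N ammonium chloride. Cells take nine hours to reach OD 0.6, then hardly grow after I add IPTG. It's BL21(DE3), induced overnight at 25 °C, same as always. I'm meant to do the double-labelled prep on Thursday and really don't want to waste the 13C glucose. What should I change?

Slow growth before induction points to the medium, most likely missing trace metals or poor adaptation.

1. Make fresh M9 at pH 7.4 with trace metals including iron, 2 mM MgSO4, 0.1 mM CaCl2, thiamine and 1 g/L ammonium chloride.
2. Inoculate to OD 0.1 from an overnight M9 starter, using a fresh transformant and baffled flasks.
3. Use 3 to 4 g/L glucose, since 2 can run out. If the final pH is below 6.5, double the phosphate.

Before Thursday, test this in 50 mL with unlabelled glucose. Alongside it, grow 200 mL in LB to OD 0.7, wash, resuspend in 50 mL M9, and induce after an hour. Compare soluble protein on a gel and scale up the winner. If both are poor, postpone the 13C prep.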